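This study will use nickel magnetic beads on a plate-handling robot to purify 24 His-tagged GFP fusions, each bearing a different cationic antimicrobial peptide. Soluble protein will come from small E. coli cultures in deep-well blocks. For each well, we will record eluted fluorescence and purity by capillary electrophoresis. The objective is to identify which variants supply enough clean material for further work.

Immediate capture could wrongly reject variants, because soluble cationic fusions can bind nickel inefficiently. Sarkosyl pretreatment improves column recovery and purity by an undetermined mechanism. We expect the same on beads and will check a few untreated wells alongside.

Each 450 µL of crude lysate will receive 50 µL of 2% sarkosyl and be shaken gently for 15–18 hours at room temperature. Clarification, binding and washing will follow, then elution in 500 mM imidazole with 0.2% sarkosyl. Since peptide function could be affected, we will advance variants on yield, purity and activity after dialysis.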